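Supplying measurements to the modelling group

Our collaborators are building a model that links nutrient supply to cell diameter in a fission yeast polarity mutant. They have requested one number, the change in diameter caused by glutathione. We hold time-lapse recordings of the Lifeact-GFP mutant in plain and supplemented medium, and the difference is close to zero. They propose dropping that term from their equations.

1. Hold the number back. Lifeact may already have narrowed both groups, pulling their difference towards zero.
2. Measure calcofluor-stained mutant and wild type, tagged and untagged, in both media. Evidence for this interference is sparse, so our strain needs its own check.
3. Compute untreated minus treated diameter for each biological replicate. The untagged value minus the tagged value, with its confidence interval, estimates the hidden effect.
4. Send the untagged estimate if the tag alters baseline diameter or response, since otherwise the model would describe the reporter's influence too.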